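When a reference falls, anything divided by it looks larger, and a real loss can disappear.

This happens in virus-free influenza assays with two competing reporter genes. Supplying more polymerase can dim the weaker reporter, possibly by leaving a partner protein in short supply. Its normalised value nevertheless climbs, because the reference wells containing that reporter alone dim too.

It also happens in mouse ears exposed repeatedly to ultraviolet light from one side. Deep pigment on the unlit side declines, for an unknown reason, so using that side as a control magnifies the gain opposite. Both errors show up once the raw quantities are compared separately with untreated controls.

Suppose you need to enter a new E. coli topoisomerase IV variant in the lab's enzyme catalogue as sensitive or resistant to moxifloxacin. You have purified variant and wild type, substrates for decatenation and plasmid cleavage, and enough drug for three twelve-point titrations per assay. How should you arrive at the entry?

The half-maximal cleavage concentration (CC50) carries a reference of this kind, namely the enzyme's own plateau. Like the unlit skin, it may drop unnoticed. A variant can resist through collapsed cleavage while showing a lower CC50 and an unchanged catalytic IC50, so these values alone could put it in the wrong column. Use input DNA as the fixed standard, and compare heights as follows.

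1. Confirm drug-free activity, and match enzyme and DNA concentrations.
2. Titrate both enzymes until cleavage saturates.
3. Express linear plasmid as a percentage of input, never of the curve's own maximum.
4. Fit CC50 and the plateau above each enzyme's drug-free baseline. Distrust CC50 from nearly flat curves.
5. Divide the variant's net plateau by wild type's, with replicate uncertainty.
6. Enter "sensitive" if plateau and potency are preserved, "biochemically resistant" for a markedly lower plateau or higher CC50, and "partial response" for smaller losses.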